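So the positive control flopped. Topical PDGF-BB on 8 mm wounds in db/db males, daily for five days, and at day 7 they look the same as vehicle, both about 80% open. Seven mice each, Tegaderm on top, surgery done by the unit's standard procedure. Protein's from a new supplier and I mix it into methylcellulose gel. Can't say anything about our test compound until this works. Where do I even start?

Start with the time point. Day 7 is early for db/db wounds, and PDGF-BB mainly builds granulation tissue, so closure may not separate until days 10 to 21. I'd check these in order:

1. Look for an effect you missed. If the mice are still on study, follow them to day 21. If you have tissue, run H&E through the wound centres. Thicker granulation tissue with PDGF means your control worked.
2. Test the new protein. Give serum-starved 3T3 cells 20 ng/mL for 10 minutes and blot for phospho-Akt, comparing your stock, your gel and a trusted lot. Inactive stock needs replacing, while inactive gel points to your mixing.
3. Check dose and delivery. About 10 µg per wound daily is usual. Reconstitute as directed, typically in 4 mM HCl with 0.1% albumin to limit losses on plastic, and mix into cold gel after any autoclaving. Inject it through the Tegaderm and watch for leaks.
4. Read the unit's procedure. Repeated meloxicam or carprofen could blunt the response, so ask the vet about buprenorphine if either is included.

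Before retesting your compound, run vehicle against verified PDGF, with histology at day 10 and closure followed to day 21. Becaplermin gel, if available, takes formulation out of the question. If only the histology responds, make granulation tissue your positive control endpoint.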